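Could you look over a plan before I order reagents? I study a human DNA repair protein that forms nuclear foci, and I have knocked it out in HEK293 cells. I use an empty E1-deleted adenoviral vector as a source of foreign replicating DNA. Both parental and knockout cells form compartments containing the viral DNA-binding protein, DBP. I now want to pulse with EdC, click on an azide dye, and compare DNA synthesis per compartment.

Compartment brightness reflects synthesis only if the analog enters the DNA. In HEK293 cells, EdC barely labels adenoviral DNA despite ongoing replication, so both genotypes would probably look blank.

Pulse instead with 50 µM 5-vinyl-2′-deoxyuridine (VdU) at 16–20 hours after infection. Fix, permeabilize, and stain DBP in far-red. Then give fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Order that particular intercalating probe, as conventional tetrazines have missed VdU. Before comparing genotypes, verify that parental compartments outshine those in a probed control lacking VdU.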